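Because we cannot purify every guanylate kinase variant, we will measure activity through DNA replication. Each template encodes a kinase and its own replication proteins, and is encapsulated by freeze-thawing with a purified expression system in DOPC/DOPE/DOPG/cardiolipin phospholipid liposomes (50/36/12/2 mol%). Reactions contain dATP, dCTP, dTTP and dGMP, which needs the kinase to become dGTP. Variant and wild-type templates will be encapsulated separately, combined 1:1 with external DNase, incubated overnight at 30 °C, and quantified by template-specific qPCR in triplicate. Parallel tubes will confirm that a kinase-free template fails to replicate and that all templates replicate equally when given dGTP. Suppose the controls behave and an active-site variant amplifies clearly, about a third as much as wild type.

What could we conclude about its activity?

A third as much DNA need not mean a third as much activity. For illustration, 100 nM kinase turning over ten times per second would convert 100 micromolar dGMP in under two minutes. An enzyme hundreds of times slower could still finish overnight, so wild type may reach a plateau while a badly impaired variant catches up.

Does the amplification at least show some activity? Background phosphorylation by the expression system would also support the kinase-free template, so its failure excludes that explanation. Equal replication with dGTP likewise argues against an intrinsic difference between templates. But the kinase-free template sits in a parallel tube, whereas your variant spends the night beside wild-type liposomes. DNase removes exposed DNA while leaving nucleotides and any escaped kinase untouched.

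The question is therefore whether those neighbours could feed it. An intact phospholipid bilayer passes charged nucleotides extremely slowly, which is in your favour. However, freeze-thawed liposomes are heterogeneous, and some may have transient defects during a long incubation. A defect can pass a nucleotide while retaining DNA and excluding DNase. Dilution outside would weaken a small leak, but unless the external solution has been replaced, it contains dGMP and the phosphorylation machinery too. A little escaped wild-type kinase could then turn it into a shared dGTP reservoir. Even a minority of permeable variant liposomes could amplify substantially, and bulk qPCR would not distinguish that from weak replication in all of them. A dead variant could thus give your result with every control behaving.

You could conclude that the variant is probably impaired, in catalysis or in the amount of folded enzyme, but not yet that it retains activity. I am sure the controls leave cross-feeding open, though much less sure how large it would be. Before claiming residual activity, run the variant alone and run kinase-free liposomes mixed 1:1 with wild type. Amplification alone would support real activity, while the mixture would show how much signal neighbours can supply.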